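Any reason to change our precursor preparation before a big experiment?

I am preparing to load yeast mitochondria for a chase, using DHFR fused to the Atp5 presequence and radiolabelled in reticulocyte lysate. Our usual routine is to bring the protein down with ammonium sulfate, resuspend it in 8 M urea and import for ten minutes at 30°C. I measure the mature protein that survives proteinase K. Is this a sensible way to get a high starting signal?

Yes, carry on with your routine. That treatment becomes a liability with strong presequences, such as those of Oxa1 and Su9, which seem to draw on targeting factors in the lysate and are best left there. Yours is Atp5, a weak presequence with little of that help to forfeit, and its DHFR fusion imports better after denaturation, presumably because the passenger arrives already unfolded.

Dilute the urea stock straight into prewarmed mitochondria supplied with ATP and NADH, and mix quickly. Keep the usual sample lacking membrane potential to confirm that the protected band reflects import.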